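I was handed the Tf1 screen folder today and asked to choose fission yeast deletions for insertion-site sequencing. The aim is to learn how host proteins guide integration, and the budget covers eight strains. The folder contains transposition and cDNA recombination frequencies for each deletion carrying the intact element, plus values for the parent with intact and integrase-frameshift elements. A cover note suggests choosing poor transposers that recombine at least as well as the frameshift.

A quick shortlist could spend our budget on strains with earlier defects. My deletions carry intact integrase, which boosts recombination even when it cannot catalyze anything, so merely matching the frameshift leaves them about a third short. I first need several stable, integration-dead active-site mutants assayed beside the candidates. I expect their mean near two-thirds of wild type, but I will measure it and put my cutoff slightly lower, guided by replicate scatter. Only strains that pass, and retain more than half their Gag and integrase, will compete for sequencing.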